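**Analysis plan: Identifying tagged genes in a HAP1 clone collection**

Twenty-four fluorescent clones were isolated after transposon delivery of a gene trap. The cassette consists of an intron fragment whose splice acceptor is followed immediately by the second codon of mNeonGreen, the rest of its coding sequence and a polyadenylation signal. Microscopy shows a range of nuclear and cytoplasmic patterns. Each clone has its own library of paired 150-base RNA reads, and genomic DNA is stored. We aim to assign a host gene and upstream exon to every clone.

A hasty gene list based only on alignment to the human genome could miss the informative reads, because their cassette portions would be clipped or left unmapped. We will therefore use the standard search for the sequence immediately following the designed acceptor.

That search can mislead when a long linker or IRES separates the acceptor from the reporter. A cryptic acceptor farther downstream can then remove the search sequence while preserving fluorescence. Here, the acceptor directly abuts the mNeonGreen coding sequence. There is no intervening segment to lose, and the usual query already lies in the reporter, so no redesign is needed.

1. We will remove adapters and low-quality read ends, keeping each clone's library separate.
2. We will take the first twenty bases after the acceptor as the query, lengthening it if it matches the human genome.
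3. We will search both orientations and retain pairs whose mate also matches the reporter.
4. Reads that continue upstream into the cassette's intron fragment will be set aside as unspliced RNA or residual DNA.
5. We will trim reporter bases from the remaining reads and map the upstream portions with a splice-aware aligner. Only unique placements will support an assignment.
6. Each host segment must end at a splice donor. Unannotated exons will remain eligible.
7. Because the reporter lacks its own start codon, we will check that the host coding sequence continues into it in frame.
8. Genomic flanking PCR will test whether the cassette lies downstream of the assigned exon and in the direction of host transcription.

For each clone, we will report the gene, donor coordinate, reading frame, number of distinct supporting fragments and PCR outcome. Clones with several supported genes will be examined for multiple insertions. Those with no informative reads will be listed as unresolved and considered for deeper sequencing.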